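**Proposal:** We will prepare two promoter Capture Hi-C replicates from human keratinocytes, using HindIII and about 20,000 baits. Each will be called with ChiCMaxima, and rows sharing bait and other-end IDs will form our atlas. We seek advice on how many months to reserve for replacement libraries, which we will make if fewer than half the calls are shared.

**Review:** Your schedule depends on two sparse samples placing a peak at precisely the same spot. With few counts per position, chance shifts the summit even when the underlying signal is unchanged. Here one loop can land on different fragments and count as two disagreements, so you could spend months replacing sound libraries.

Good replicates may match under 10% of ChiCMaxima calls exactly. GOTHiC can approach 50%, but its loops aren't necessarily better. Experience differs among labs, so check your first pair before booking repeats. Measure each call's distance to the nearest call for that bait in the other replicate, and choose a tolerance from the distribution, starting at 20 kb. Report exact and tolerant agreement with denominators, noting that the atlas won't resolve individual enhancers. Drop the one-half pass mark, which even tolerant matching may miss, and overlay normalized, smoothed bait profiles before replacing anything.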